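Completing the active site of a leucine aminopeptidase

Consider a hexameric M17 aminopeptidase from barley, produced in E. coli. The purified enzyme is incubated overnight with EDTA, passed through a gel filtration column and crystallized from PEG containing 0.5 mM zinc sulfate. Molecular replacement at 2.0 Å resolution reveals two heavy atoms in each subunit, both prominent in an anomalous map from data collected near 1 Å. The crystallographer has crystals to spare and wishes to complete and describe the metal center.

Measure one crystal on both sides of the zinc absorption edge (1.283 Å) before naming either atom. Wavelengths of 0.98 and 1.305 Å are suitable. Keep Friedel mates separate, compute anomalous difference maps with refined phases and a common resolution cutoff, and divide each site's long-wavelength peak by its short-wavelength peak. Zinc gives about 0.2 and manganese about 1.6, while values in between suggest a mixture. Visible sulfur peaks help correct for unequal noise.

Because iron, cobalt, nickel and copper also give rising peaks, pair this measurement with a fluorescence spectrum, preferably after back-soaking. Manganese emits at 5.90 keV and zinc at 8.64 keV.

The effort is warranted because an M17 enzyme can carry manganese from E. coli at both sites, even after chelation and crystallization with zinc. How commonly it does so is unknown. A zinc model conceals the mistake well: the anomalous peak is present, a higher B-factor absorbs the five surplus electrons, and restraints mask a bond difference of about 0.1 Å.

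Finish by refining the supported element, remembering that the crystal's metal need not be the physiological cofactor.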